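A hasty reader, seeing bacteria make less polysaccharide after a kinase's tail tyrosines are replaced with phenylalanines, would conclude that production needs tail phosphorylation. Yet phosphorylation can actually inhibit production. The replacement removes the phosphorylation sites, but probably also breaks a contact between subunits, just as phosphorylation would.

In general, an alteration reports on everything that the altered part did, including jobs that nobody meant to test.

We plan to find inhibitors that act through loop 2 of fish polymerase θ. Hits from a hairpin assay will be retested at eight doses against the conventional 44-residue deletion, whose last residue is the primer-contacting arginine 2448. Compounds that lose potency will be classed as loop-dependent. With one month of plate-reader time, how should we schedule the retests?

The schedule depends on what the comparison protein lacks. The loop's body corresponds to the phosphorylation sites, and the arginine's hold on the primer to the subunit contact. A compound that interferes with primer positioning might lose potency once that hold is gone, and be wrongly classed as needing the loop. The much larger amount of mutant enzyme required could also shift apparent potency.

The kinase is best tested with its tail left whole, but here a smaller cut will serve. The conventional deletion's severe hairpin defect comes from losing its boundary arginine, and keeping that residue gives roughly normal activity. Effects on inhibitors remain to be tested.

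Before booking the month, prepare the R2448 add-back, an interior deletion, and an R2448-to-alanine mutant. Spend the first days titrating them over a thousandfold range. Then retest hits against the active, arginine-retaining deletions, using the point mutant to flag compounds that depend on the hinge.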